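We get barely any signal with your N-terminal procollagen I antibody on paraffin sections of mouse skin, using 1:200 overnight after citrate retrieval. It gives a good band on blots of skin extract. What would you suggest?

My best bet is that citrate isn't unmasking the epitope, since the blot shows that the antibody recognises mouse protein. On adjacent sections, I would try the following:

1. Retrieve in Tris-EDTA, pH 9, for 20 minutes at 95°C. Use charged, well-baked slides because skin lifts easily.
2. Separately, try proteinase K at 10 to 20 µg/ml for 5 to 10 minutes, keeping it brief to spare the propeptide.
3. With each retrieval, compare 1:50 and 1:200 using polymer HRP detection and a no-primary control.

Include neonatal or wounded skin, because resting adult dermis makes little procollagen. If fibroblasts stain there, your weak signal may be genuine. If everything stays blank, switch to briefly fixed frozen sections, as the epitope may not survive paraffin processing.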